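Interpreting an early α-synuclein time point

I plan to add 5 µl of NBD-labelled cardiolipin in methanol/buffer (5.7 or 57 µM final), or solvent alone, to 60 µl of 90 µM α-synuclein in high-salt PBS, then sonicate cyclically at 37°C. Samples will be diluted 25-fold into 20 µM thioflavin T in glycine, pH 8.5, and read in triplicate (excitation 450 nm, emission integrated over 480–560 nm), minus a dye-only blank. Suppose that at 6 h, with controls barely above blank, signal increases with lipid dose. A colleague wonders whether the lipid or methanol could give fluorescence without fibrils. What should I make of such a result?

The methanol is easy to dismiss. It is at most about 8% during incubation and 0.3% in the cuvette, it does not fluoresce here, and the solvent control is barely above blank.

The lipid is different because of its label. NBD absorbs maximally near 465 nm and emits around 530–540 nm, so excitation at 450 nm and collection over 480–560 nm will detect it efficiently. After dilution, the samples contain about 0.23 or 2.3 µM labelled lipid and roughly 3 µM protein. Only a small fraction of that protein is likely to be fibrillar at an early time point, and thioflavin T binds at well below one dye per monomer. NBD at these concentrations could therefore rival or exceed the fibril signal. Neither the dye-only blank nor the solvent control contains NBD, so its contribution remains in the result and rises with dose. Anionic lipid assemblies can also bind the cationic thioflavin T and brighten it somewhat.

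Subtracting lipid alone may not be enough, since NBD is sensitive to its environment and can self-quench. Protein binding and sonication could change its brightness, even producing a rise over time without fibrils.

Read each complete mixture with and without thioflavin T, at time zero and at 6 h, and include lipid plus dye without protein. Inspect the spectra, since fibril-bound thioflavin T peaks near 485 nm, well apart from NBD. The cleanest fix is to repeat with unlabelled cardiolipin and matched lipid blanks, confirming fibrils by electron microscopy or sedimentation.

Your colleague is right about the lipid. Cardiolipin may well accelerate aggregation, but this result would not demonstrate it, because the NBD label alone could give a dose-dependent signal with no fibrils present.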